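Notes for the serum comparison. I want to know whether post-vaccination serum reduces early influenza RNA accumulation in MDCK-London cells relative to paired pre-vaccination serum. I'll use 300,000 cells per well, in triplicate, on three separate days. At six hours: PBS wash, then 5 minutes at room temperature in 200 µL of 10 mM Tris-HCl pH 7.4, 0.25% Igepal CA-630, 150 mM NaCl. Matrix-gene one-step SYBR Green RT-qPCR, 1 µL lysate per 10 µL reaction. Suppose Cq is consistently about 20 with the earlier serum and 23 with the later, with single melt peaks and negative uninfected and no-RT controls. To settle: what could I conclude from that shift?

Let's start with the size: three cycles is about eightfold at ideal efficiency, or sevenfold at 90%. What else differs between our two arms that could produce that?

We are using crude lysate, so inhibition is a candidate. After tenfold dilution, though, we have 0.025% Igepal, 15 mM added NaCl and material from roughly 1,500 cells per reaction. That is a mild load, and both arms carry it. To create our shift, something would have to suppress the post-vaccination reactions about eightfold more. The serum is what differs, but it comes from the same donor and is largely washed away. A short lysate dilution series would confirm the efficiency for quoting a fold change.

We might also be counting residual inoculum RNA, which needn't cancel in a ratio. However, a similar background in both arms would shrink the difference, while less virus binding because of antibody is part of the effect we want.

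So, with equal inoculum and matched serum dilution and handling, we can conclude that post-vaccination serum reduces cell-associated matrix RNA at six hours roughly sevenfold to eightfold, or about 85–88%. That is consistent with increased neutralising activity against this virus, although it doesn't give us a titre or identify the step blocked.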